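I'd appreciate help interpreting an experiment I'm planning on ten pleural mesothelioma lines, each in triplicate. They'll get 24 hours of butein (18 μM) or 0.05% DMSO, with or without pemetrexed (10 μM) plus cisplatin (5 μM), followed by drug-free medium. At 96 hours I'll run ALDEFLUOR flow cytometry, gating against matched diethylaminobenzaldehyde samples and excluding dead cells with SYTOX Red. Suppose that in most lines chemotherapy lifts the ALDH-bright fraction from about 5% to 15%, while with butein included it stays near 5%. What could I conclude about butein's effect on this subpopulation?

ALDEFLUOR reports enzyme activity through retention of a fluorescent product, so one concern is that butein might interfere with the measurement, by inhibiting ALDH directly or by adding fluorescence. To explain the result, enough would have to persist to hide two thirds of the bright cells after 72 hours in drug-free medium, followed by harvesting and staining. That is unlikely for a readily metabolised polyphenol. The matched diethylaminobenzaldehyde samples account for treatment-related background, including the autofluorescence of enlarged, drug-treated cells, and the butein-only arm would help reveal any lasting suppression of baseline activity.

The more important limit is that the readout is a fraction of the survivors. Chemotherapy could triple it by killing ALDH-low cells preferentially, by inducing ALDH in previously dim cells, or both. For example, 100,000 control cells at 5% contain 5,000 bright cells, and so do about 33,000 survivors at 15%. Butein could prevent the rise by sensitising bright cells or blocking induction. It could also do so by protecting dim cells from chemotherapy, but that would require roughly three times as many total survivors if bright cell numbers were unchanged. Such protection is the less likely explanation and would be obvious in viable cell counts.

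The supposed result would support the conclusion that butein prevents the chemotherapy-associated enrichment of ALDH-bright cells in most of these lines, with the effect evident three days after withdrawal. It would not show that the subpopulation is eliminated, since about 5% remains, or that it is selectively killed. Recording viable cells per well and multiplying by the bright fraction would show whether their absolute number falls relative to chemotherapy alone. Treating sorted bright and dim cells separately would distinguish killing from blocked induction, while any claim about stemness or reduced resistance would need a functional test such as clonogenic regrowth.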